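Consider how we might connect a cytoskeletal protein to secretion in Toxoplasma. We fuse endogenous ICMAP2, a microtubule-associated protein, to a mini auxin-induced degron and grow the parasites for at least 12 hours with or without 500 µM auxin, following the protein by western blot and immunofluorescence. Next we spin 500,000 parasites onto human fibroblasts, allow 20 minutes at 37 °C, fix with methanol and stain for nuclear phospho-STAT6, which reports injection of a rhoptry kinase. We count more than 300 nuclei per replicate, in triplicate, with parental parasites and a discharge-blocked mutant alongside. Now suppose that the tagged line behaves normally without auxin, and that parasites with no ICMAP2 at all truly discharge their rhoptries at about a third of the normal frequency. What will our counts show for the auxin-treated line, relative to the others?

We should see the auxin-treated line give roughly a third as many phospho-STAT6-positive nuclei as the controls, or a little more. The parental parasites, with or without auxin, and the untreated tagged line should cluster together at the top, while the discharge-blocked mutant should sit near zero. If the controls label 30% of nuclei, for example, we would expect around 10–12% after depletion.

That prediction depends on a knockdown behaving like complete absence, so we should ask whether enough ICMAP2 could survive to keep discharge going. A protein packed onto stable microtubules might be harder to degrade than a soluble one. However, the auxin degron typically clears its targets within an hour to a few hours, and we allow at least twelve. That also spans one or two rounds of division, in which daughters build their apical structures afresh while the protein is being destroyed. Our western blot and immunofluorescence would reveal any substantial surviving pool, so we have little reason to expect a masked defect.

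The readout then follows discharge closely. The kinase ROP16 is injected at the start of invasion and activates STAT6 within minutes, even in cells that the parasite fails to enter, so 20 minutes is long enough. A nucleus scores only once however many parasites inject its cell, which nudges the ratio upwards as the monolayer fills: controls at 50% would correspond to about 20% in the depleted line. Any effect of auxin itself would appear in the treated parental parasites.

With more than 300 nuclei per replicate, counting error is only about two or three percentage points, well below the expected gap. We will see a clear, reproducible partial defect, showing that ICMAP2 is needed for efficient rhoptry discharge although some discharge continues without it.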